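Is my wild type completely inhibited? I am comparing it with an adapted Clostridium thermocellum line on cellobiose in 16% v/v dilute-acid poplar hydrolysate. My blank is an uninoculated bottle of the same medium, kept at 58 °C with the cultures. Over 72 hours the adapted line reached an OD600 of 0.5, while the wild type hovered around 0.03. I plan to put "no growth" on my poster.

You cannot tell yet. Either strain can lighten poplar hydrolysate, sometimes enough to read negative, while your blank stays dark. Lost color could be cancelling modest growth.

Repeat the run, reading each sample and its own freshly centrifuged supernatant against water at every time point, including zero. Subtract supernatant OD from whole-culture OD and look for a rise exceeding replicate noise. The effect's size is uncertain, so confirm flat results with washed-pellet protein. Until then, write "no net OD600 increase in 72 hours; growth unresolved."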